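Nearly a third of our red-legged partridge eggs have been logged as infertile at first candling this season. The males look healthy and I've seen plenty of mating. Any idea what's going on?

I suspect many are fertile. Red-legged partridge shells are thick and speckled, so young embryos are easily missed, and very early deaths also candle clear.

Mark the next "infertile" eggs, leave them in and recandle at days 10 to 12 in full darkness. Veins mean you were calling them too soon. Open about 20 that remain clear. A small, dense white spot on the yolk suggests infertility, while a ring, membrane or blood means development began.

For early deaths, check the incubator with a calibrated thermometer and aim to set eggs within ten days, stored near 15 °C. If they really look infertile, confirm on a few fresh eggs, where the disc is easier to read, then swap the males in the worst pens, since mating doesn't guarantee sperm transfer.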